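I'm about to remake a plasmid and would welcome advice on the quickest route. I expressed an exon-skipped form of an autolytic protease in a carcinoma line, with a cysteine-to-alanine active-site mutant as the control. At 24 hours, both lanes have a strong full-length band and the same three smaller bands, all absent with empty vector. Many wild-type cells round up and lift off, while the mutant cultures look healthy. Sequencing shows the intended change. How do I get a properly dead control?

Writing this mutant off would probably discard a good control, and a rebuilt plasmid would give the same bands. A dead protease remains a substrate for other enzymes. Only its own cutting is lost, and that may contribute little for this splice form in these cells. Your healthy mutant cultures already suggest that the mutation worked. Calpain-3's hMp84 variant behaves similarly in melanoma cells, with lookalike lanes and very different effects on the cells, although cutting by other enzymes there is only inferred.

First, compare the constructs on a known substrate, which tests inactivity directly. Next, repeat all three transfections with matched harvests, blotting floating cells separately so that you do not wash away wild-type protein. Put parallel samples directly into hot SDS buffer, since bands that disappear with this treatment arose during extraction.

Then calculate fragments / (fragments + full length). Equal fractions implicate cellular proteases, while a lower mutant fraction suggests that both routes contribute. Any band missing only from the mutant depends on your enzyme's activity.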